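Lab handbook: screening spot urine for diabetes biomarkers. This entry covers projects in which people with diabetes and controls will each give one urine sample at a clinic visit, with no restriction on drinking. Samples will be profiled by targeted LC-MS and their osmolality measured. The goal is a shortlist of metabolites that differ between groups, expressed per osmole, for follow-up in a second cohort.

Verify that each metabolite is quantifiable and follows dilution before dividing it by osmolality. A reading that ignores dilution becomes proportional to 1/osmolality, so it looks elevated in whichever group has the more dilute urine.

1. Compare measured osmolality between patients and controls, since this bias depends on a gap.
2. Run water blanks and a dilution series of pooled urine spanning the samples' range. Level normalized values show that an analyte dilutes properly.
3. Inspect weak peaks in dilute specimens, which probably fail through approaching background. Use a signal-to-noise limit of 10:1.
4. Plot raw concentration against osmolality on logarithmic axes, overall and by group. Slopes near one support division, while narrow, horizontal bands need review.
5. Start by excluding analytes that are broadly unreliable, or both narrow in range and unrelated to osmolality, which may rid the shortlist of false candidates. Review raw values first for any that passed step 2, because a real increase can offset dilution.
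6. Never divide a constant substituted for a missing value, as this creates the same artifact.

Normalize the remaining analytes and draw the shortlist from them alone.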